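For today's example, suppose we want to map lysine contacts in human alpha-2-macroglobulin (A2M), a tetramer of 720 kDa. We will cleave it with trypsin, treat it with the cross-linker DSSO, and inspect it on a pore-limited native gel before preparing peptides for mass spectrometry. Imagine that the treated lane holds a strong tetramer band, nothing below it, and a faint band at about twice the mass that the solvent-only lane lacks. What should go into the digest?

You may remember that a native gel can make a usable A2M sample look spoiled. That happens with the native form: after DSSO treatment it partly separates into dimers on pore-limited gels, although it still elutes as a tetramer in size-exclusion chromatography (SEC). A band below the tetramer is then insufficient reason to throw the sample out.

Now look at what we have. Our protein has been cleaved with trypsin, giving a collapsed form that cross-links more readily across the tetramer and is not known to split in that way. Our extra band also lies above the tetramer. DSSO does join a small amount of trypsin-cleaved A2M into pairs of tetramers, so the ordinary reading is correct, and we treat the band as real.

Why bother about a faint band? After digestion, a link between two tetramers could be mistaken for a contact within one. We therefore run the quenched sample over Sephacryl S-300 HR, leave out the early material and the leading shoulder, and digest only the well-resolved tetramer fractions.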